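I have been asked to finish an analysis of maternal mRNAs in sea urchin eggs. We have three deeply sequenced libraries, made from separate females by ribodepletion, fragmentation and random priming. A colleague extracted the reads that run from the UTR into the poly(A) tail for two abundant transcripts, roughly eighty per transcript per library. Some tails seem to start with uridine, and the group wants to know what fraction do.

Is there a reason not to simply count? Uridine at the start of a tail is suspect when the reads come from 3′ adapter ligation followed by gene-specific PCR. That preparation can make it look as common as adenosine when other methods barely see it, and I would then want an independent library before believing the number.

These libraries, though, were randomly primed from fragmented, ribodepleted RNA. No molecule was recovered by PCR between a gene primer and an adapter on its tail. This is already the kind of data I would have requested, so I can go ahead with the ordinary tally.

I will align each junction to the genome so that encoded UTR bases are not scored as tail. For each transcript and female, I will divide the reads with uridine at the first untemplated position by all reads reaching that position. I will report those fractions with raw counts and binomial confidence intervals. The reads cover the beginning of the tail, which is all this question requires.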